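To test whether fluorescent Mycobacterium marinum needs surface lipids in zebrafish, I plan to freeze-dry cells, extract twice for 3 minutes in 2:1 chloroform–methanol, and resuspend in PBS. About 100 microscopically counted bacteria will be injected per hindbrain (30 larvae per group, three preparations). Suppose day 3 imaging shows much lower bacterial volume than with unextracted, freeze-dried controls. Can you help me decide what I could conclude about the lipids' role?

It would be tempting to conclude that bacteria stripped of surface lipids cannot withstand the larva's defences. That requires both groups to have received similar numbers of living, otherwise intact cells.

Here that is very unlikely. Chloroform–methanol at 2:1 dissolves membrane phospholipids and denatures proteins, so it reaches well beyond the outer waxes. Two 3-minute extractions should kill most or all of the bacteria. Dead mycobacteria keep their shape, so microscopic counting could give you 100 cells with almost none able to grow. Your controls share the freeze-drying but escape the solvent, and you would see much lower bacterial volume on day 3 whether or not surface lipids mattered. Three preparations would simply reproduce that difference.

I would switch to petroleum ether, which removes loosely bound outer lipids from dried mycobacteria while largely sparing the plasma membrane. Confirm that colony-forming units per counted cell and growth in broth are comparable with controls, plate the injected dose, and check lipid removal by thin-layer chromatography. Then compare unextracted, extracted and recoated bacteria at equal viable doses. A defect that disappears when the lipids are restored would be good evidence for their role, particularly early in infection, before the bacteria replace them.

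As planned, the result would most likely mean that you injected dead bacteria, and it would support no conclusion about the need for surface lipids.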